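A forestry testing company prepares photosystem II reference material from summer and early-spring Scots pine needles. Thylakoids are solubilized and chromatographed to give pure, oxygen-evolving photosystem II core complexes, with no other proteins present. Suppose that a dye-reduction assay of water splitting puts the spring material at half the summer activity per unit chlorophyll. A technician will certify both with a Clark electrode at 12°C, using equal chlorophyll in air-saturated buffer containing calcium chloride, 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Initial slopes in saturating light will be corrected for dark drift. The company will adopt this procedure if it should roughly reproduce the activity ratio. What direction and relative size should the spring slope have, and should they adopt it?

The weak point in transferring this ratio is that a dye counts electrons, whereas a Clark electrode measures net oxygen. The two agree only if the spring material does not consume appreciable oxygen in the light, and subtracting dark drift would not remove such consumption. Early-spring conifer needles are heavily photoprotected, and their thylakoids could plausibly return enough electrons to oxygen to flatten or even reverse the trace.

That argument needs machinery, however, and the preparation has removed it. Photosystem I, flavodiiron proteins and the plastid terminal oxidase are all absent from pure photosystem II cores. What remains is superoxide formation at the acceptor side and singlet oxygen reacting with protein or pigment. Both should be minor beside water oxidation when 250 µM quinone is draining electrons and ferricyanide is keeping it oxidized. Damaged spring centres might contribute a little more uptake, but material retaining half the summer activity is unlikely to lose much of its signal that way, particularly in an initial slope.

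Nor do I find a serious objection in the normalization. Purified cores carry essentially the same chlorophyll complement per reaction centre, so seasonal antenna changes are irrelevant, and any inactive centres dilute both assays alike. Saturating light largely removes differences in excitation efficiency. Calcium and chloride support the oxygen-evolving complex, and nothing stated suggests that the spring cores are selectively short of either.

Working at 12°C will lower absolute rates, but there is no evident reason for it to change their ratio greatly. Air-saturated buffer still allows a rise in oxygen to be recorded, and the electrode's own consumption is covered by the dark correction.

The spring slope should be positive, showing net oxygen evolution at roughly half the summer rate per unit chlorophyll. I am confident of the direction and reasonably confident of the ratio. The company should adopt the procedure as written.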